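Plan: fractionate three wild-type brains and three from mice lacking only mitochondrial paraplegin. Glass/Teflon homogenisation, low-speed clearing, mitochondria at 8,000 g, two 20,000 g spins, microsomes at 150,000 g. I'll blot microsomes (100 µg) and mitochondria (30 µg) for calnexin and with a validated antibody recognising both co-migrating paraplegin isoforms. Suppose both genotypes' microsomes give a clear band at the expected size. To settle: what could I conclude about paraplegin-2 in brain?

Let's draw the two isoforms and ask which could supply each band. They co-migrate and share the antibody, so size cannot separate them. We need the genotype and the fractionation to do that.

Our first worry is mitochondrial carryover. Homogenisation makes fragments that can escape the 20,000 g spins and pellet at 150,000 g, and we load over three times more microsomal than mitochondrial protein. Modest contamination could therefore contribute to the wild-type band, and calnexin would not reveal it. But now we move to the mutant lane. Those mitochondria have no paraplegin to carry over, so no amount of that contamination explains a clear band there.

Could it be an unrelated protein? We would need a cross-reacting species of just the right size, which is unlikely with a validated antibody. We should also remember that microsomes include Golgi, endosomal and plasma membranes. Calnexin shows that we recovered endoplasmic reticulum, without proving that paraplegin-2 sits in that particular membrane.

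So we can conclude that paraplegin-2 is expressed as protein in mouse brain, is recovered with microsomes, and persists without the mitochondrial isoform. That is consistent with an endoplasmic reticulum location, and the mutant microsomes are our decisive evidence. We expect the mitochondrial fraction's band to be strong in wild type and absent or faint in the mutant, where any residue accompanied by calnexin would suggest co-pelleted reticulum. We should also treat these mice as isoform-specific knockouts when interpreting their phenotype.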